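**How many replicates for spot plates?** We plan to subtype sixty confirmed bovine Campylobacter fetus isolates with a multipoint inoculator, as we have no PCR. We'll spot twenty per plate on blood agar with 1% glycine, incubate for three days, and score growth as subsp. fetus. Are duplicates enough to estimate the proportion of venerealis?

**Best answer:** Every replicate would face the same single cutoff. When a cutoff suits only typical members of a group, it excludes the others reproducibly. Similarly, an HIV antibody whose inhibition levels off below 50% is scored inactive by a 50% rule, however often it's tested.

Your overlooked group would be the more tolerant venerealis, making your estimate too low. With conventional inoculation, this subspecies can tolerate 1.1% glycine, so growth at 1% doesn't establish fetus. I'd suspect the same of spots.

Keep duplicates, and spend the spare plates on a series such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Spot genetically typed fetus, venerealis and biovar intermedius controls throughout. Once all grow without glycine and only fetus grows above 1.1%, require growth above 1.1% for every presumptive fetus call.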